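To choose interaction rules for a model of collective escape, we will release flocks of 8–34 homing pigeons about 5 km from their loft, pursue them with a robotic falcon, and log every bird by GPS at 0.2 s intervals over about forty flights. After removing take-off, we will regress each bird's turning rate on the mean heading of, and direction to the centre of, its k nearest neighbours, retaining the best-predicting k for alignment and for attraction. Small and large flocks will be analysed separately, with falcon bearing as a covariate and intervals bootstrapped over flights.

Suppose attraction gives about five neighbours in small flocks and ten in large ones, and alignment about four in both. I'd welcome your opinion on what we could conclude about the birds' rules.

I picture a pigeon just after release. It is orienting homeward, keeping up with companions, then banking away from a falcon as they do the same. Mostly it already sits near its preferred position, so attraction has little to correct, and its responses come with a delay comparable to one GPS interval.

Would the best-predicting k count the birds it attends to? Its neighbours respond to their own neighbours, so within a second or so its turns reflect birds it never monitored. Averaging more positions also reduces GPS noise and better captures a shared turn, which falcon bearing only partly removes. Since the centres of five and ten neighbours usually lie in similar directions, a slight predictive gain could shift the optimum by several birds. Bootstrapping would preserve that bias.

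The available range matters as well. A pigeon in a flock of eight has only seven companions, so ten is impossible there. A fixed rule could therefore plausibly yield five in small flocks and ten in large ones. Alignment's steady four is no guarantee either, because nearly parallel headings distinguish poorly between values of k.

I would conclude that these are the best predictive neighbourhoods, without inferring that pigeons track more birds in larger flocks or use different numbers for attraction and alignment. Before choosing rules, I would simulate fixed, known neighbour numbers at these flock sizes, including homing, pursuit, delay and GPS error, and apply the identical regression. Only if fixed rules cannot reproduce the pattern would I adopt size-dependent attraction.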